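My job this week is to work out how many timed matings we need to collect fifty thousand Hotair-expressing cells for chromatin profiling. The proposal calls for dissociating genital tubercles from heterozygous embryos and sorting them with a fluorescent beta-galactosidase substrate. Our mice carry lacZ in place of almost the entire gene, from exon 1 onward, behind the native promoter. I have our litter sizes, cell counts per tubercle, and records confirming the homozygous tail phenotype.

Ordinarily I would divide the target by the expected positive cells per litter, but that assumes our reporter works. This near-complete Hotair replacement gives the phenotype without reporting, despite its promoter, so I should expect almost no specifically labeled cells. The faithful allele starts in exon 2. Before scheduling production matings, I will confirm our breakpoints and stain a few heterozygotes beside wild types and a proven lacZ line, checking wild-type RNA too. I will budget for sorting from the exon 2 allele and keep our surer null for phenotyping.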